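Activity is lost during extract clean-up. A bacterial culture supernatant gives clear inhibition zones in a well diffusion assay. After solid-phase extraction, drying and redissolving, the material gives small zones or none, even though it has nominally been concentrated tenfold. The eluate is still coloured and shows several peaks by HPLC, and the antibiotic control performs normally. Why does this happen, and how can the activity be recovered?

Most likely, the active compound never bound to the cartridge and left in the flow-through or wash, as polar compounds often do on C18. Colour and HPLC peaks only show that something was recovered.

To locate the loss, repeat the extraction and assay the starting supernatant, flow-through, wash, eluate and a second, stronger elution at equivalent volumes, with matching solvent blanks. Also test the eluate before and after drying, and supernatant that has simply been dried and redissolved.

1. If the flow-through or wash is active, retention is poor. Try a polymeric sorbent such as HLB, load less and more slowly, and wash with water only. Loading at pH 2 to 3 helps retain acids, while very polar, charged compounds need ion exchange.

2. If the stronger elution is active, the compound was still on the cartridge, as can happen with lipopeptides. Elute with 100% methanol, then isopropanol or acetonitrile containing 0.1% formic acid.

3. If activity disappears on drying, the compound has failed to redissolve, degraded or evaporated. Dissolve the residue in a little methanol or DMSO before diluting, rinsing the tube walls well. If that fails, evaporate below 30 °C, away from light, and stop short of dryness. Try spotting directly onto the lawn too, since purified hydrophobic compounds can diffuse poorly from wells.

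4. If fractions work only when recombined, you have separated components that act together. Test them in pairs to find which are needed.

Check the original supernatant's pH as well. If it is acidic and neutralising it removes the zone, the activity was probably due to organic acids, which clean-up largely removes. Loss of activity after proteinase K treatment instead suggests a bacteriocin or other protein, better concentrated by ammonium sulphate precipitation or ultrafiltration.

If the cartridge still gives nothing, bypass it by freeze-drying the supernatant, or by extracting with ethyl acetate and testing both phases. Keep every fraction frozen until you know where the activity went.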